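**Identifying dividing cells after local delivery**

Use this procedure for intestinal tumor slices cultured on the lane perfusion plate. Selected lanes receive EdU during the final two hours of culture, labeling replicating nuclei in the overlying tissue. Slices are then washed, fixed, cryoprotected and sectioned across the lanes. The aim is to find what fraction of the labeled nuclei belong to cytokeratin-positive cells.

1. Rehydrate the sections in PBS as usual. Imaging dry beforehand matters when live tissue received Hoechst or SYTOX Green, which can spread to all nuclei on wetting. EdU is covalently incorporated into DNA and cannot move this way.
2. Permeabilize, perform the click reaction and wash. This attaches the fluorophore where EdU was incorporated.
3. Immunostain for cytokeratin, counterstain and mount. A nuclear stain in a separate channel leaves the EdU pattern readable.
4. Image all channels together, since the label has stayed put. Divide the number of double-positive cells by the number of EdU-positive cells.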